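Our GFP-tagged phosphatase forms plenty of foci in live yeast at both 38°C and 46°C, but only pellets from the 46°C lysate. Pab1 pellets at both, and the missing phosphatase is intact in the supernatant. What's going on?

Most likely, the phosphatase is held weakly in the 38°C foci and disperses when lysis dilutes it, whereas at 46°C it forms stable assemblies or aggregates. Pab1 shows that the fractionation works, but not that your protein was retained.

Test this by splitting each culture as stress ends. Process half natively, and fix half with 1% formaldehyde for an hour on ice, then quench with 0.1 M glycine before lysis. Heat the fractions in sample buffer for 20 minutes at 95°C to reverse crosslinks. Fixation can trap proteins nonspecifically and may need tuning, so require enrichment over fixed unstressed cells and check that Pyk1 stays soluble. Enrichment only after fixation suggests a labile association.

In order of likelihood, the possibilities are:

1. The foci dissolve in your buffer. If you need native material, cryomill frozen cells in minimal volume, spin promptly, and compare 50 with 150 mM salt. Try pH 6.5 too, since heat acidifies the cytosol.
2. The foci hold little of the protein. Bright spots can represent only a few percent, so measure their share of total cell fluorescence.
3. The assemblies survive but are too small to pellet. Respin the supernatant at 100,000 × g for 20 minutes alongside an unstressed control.
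4. GFP promotes the foci. Check with a monomeric variant or immunofluorescence against a small tag.

Also image the 38°C cells just before freezing, then the uncleared lysate. Foci lost before freezing mean the cells are recovering, so harvest by rapid warm filtration. Foci lost on lysis support the first explanation.

If they won't survive, rely on live imaging. Faster FRAP recovery at 38°C than at 46°C would support two different physical states. Check colocalisation with Pab1 at each temperature before calling them stress granules.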